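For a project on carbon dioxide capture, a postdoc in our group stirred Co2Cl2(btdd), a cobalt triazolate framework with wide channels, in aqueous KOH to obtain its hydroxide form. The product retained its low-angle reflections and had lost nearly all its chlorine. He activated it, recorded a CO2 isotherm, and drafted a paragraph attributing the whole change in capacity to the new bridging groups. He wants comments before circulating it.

An isotherm comes from dividing the gas adsorbed by the mass of everything in the tube. His value therefore reflects purity as well as bridge chemistry. In the related Co2Cl2(bbta), KOH can create Co(OH)2 beside intact framework, probably by stripping out cobalt. Neither chlorine loss nor low-angle peaks would reveal that dead weight.

I would ask him to repeat the exchange on 30 mg of desolvated parent using 1 M aqueous ammonia, a large reservoir of base with little free hydroxide. The sample needs three room-temperature soaks of about 24 hours, each in a new 30 mL portion. He should then change the wash water daily for three days, or longer if it stays basic, rinse with methanol and activate.

Starting small matters because ammonia can itself dissolve metals as ammine complexes, and laboratories disagree even about the bbta material. He should examine both products for Co(OH)2 near 19°, 32.5° and 38° 2θ with Cu Kα radiation, measure their chlorine, and compare carbon and nitrogen with calculated values before interpreting the capacity.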